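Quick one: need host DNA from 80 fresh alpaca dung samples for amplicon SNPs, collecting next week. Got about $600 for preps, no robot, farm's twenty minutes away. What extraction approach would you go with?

I'd wash the fresh pellets in lysis buffer at the farm and extract the liquid with a silica spin-column tissue kit, such as DNeasy Blood & Tissue. The outer mucus carries the host cells, while the interior adds mostly plant material, microbes and inhibitors. Washing tends to give more complete genotypes than swabbing or scraping frozen pellets. Allow roughly $4 to $5 per prep, so 100 preps plus tubes should just fit, but check your price and order extra lysis buffer now.

1. Collect pellets as they drop. Alpacas share dung piles, so take only ones that haven't touched older dung, and change gloves between animals.
2. Put one firm pellet in a wide tube with 800 µL of ATL buffer. Shake without breaking it, as soaking alone does little, then remove it. Bring washes back on ice, freeze at −20°C and extract within a month. For soft dung, swab the surface with a PBS-moistened synthetic swab and snap it into 360 µL of ATL.
3. Warm to dissolve any precipitate. Add 40 µL of proteinase K to 360 µL of sample, saving any spare wash, and digest at 56°C for one to two hours. This doubles the standard volumes, so get extra enzyme too.
4. Remove any swab, spin down debris and transfer the supernatant. Add one volume of AL, mix, then add the same volume of ethanol. Load the column in two passes.
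5. Wash as directed, including the drying spin, and elute in 60 to 80 µL of warm buffer. Work in batches of about 20 with a blank, which makes roughly two days' work.

Washing may perform differently with alpacas and a tissue kit, so with the farm so close, compare washes and swabs from six animals first. Test them with a short nuclear PCR or qPCR, both neat and diluted 1:5. Qubit readings include bacterial DNA, so they tell you little. If dilution helps, you have inhibitors and should dilute or add BSA at about 0.4 µg/µL to the PCR. If both are weak, extract the whole wash or sample more pellets. Genotype 10 to 15% in duplicate to measure dropout.

A stool kit (PowerFecal Pro, washing in 800 µL of CD1) is better for persistent inhibition, but could consume your whole budget. Manual magnetic bead extraction is cheaper if you already have a magnet and a working protocol.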